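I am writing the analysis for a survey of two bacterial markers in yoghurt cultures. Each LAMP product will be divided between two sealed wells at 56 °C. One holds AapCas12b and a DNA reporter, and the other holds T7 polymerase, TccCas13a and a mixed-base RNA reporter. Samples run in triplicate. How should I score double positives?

Two signals can have one source when an enzyme reaches a substrate meant for another. Activated AapCas12b can cut mixed-base RNA, though it spares poly(U), so its target can masquerade as both. Findings vary between labs, and a shared tube would need checking with the Cas12b target alone.

That error requires contact, however, and my AapCas12b never enters the well containing the RNA reporter. Ordinary scoring is right. I will subtract each reaction's own no-target background, apply its usual threshold, and record both markers as present when both wells are positive across the replicates.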